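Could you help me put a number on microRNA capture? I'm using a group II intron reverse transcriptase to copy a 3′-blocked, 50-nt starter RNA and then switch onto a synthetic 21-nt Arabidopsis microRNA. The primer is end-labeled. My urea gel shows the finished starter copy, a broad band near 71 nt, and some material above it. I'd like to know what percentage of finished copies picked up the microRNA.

Bands like yours arise from microRNA capture, but also from jumps into or onto another starter, despite its block, and apparently from free primer initiating at template ends. Even 71-nt products may therefore lack microRNA.

Sequence each longer region without microRNA-specific amplification. Multiply its intensity by the fraction of reads showing a properly primed, finished starter copy continuing into microRNA. Sum these values and divide by all signal from finished starter copies, extended or not. Amplification can skew this unvalidated estimate, so compare the rejected signal with a reaction lacking microRNA.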